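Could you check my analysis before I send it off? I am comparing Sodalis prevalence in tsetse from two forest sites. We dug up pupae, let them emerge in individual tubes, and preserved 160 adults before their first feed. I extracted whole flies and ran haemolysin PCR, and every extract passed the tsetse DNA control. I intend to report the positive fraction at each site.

Rejecting these extracts for including abdomens would waste good data. That concern applies to trypanosome surveys of fed flies, where swallowed DNA reportedly lasts up to eight days in abdomens but one in heads. There you would extract head plus proboscis, which detects Sodalis, T. vivax, T. congolense and even T. brucei.

Your flies never fed, so they contain no meal residue of their own. Keep the whole-fly results, check apparent absence by qPCR, and report each site's prevalence among newly emerged adults with a binomial confidence interval.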